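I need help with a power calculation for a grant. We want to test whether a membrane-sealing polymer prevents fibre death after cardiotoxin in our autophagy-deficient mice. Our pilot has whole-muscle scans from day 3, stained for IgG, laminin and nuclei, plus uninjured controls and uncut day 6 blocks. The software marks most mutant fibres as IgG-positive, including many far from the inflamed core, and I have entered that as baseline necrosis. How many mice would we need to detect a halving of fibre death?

Rescore the pilot to separate dead fibres from leaky ones before calculating anything. Fibres far from the core may have admitted IgG and survived. If so, your baseline is much too high, and a sealant could halve the signal without saving a single fibre.

Take the intensity cut-off and normal size range from uninjured muscle of the same genotype, and score coded scans. A positive fibre of normal size and shape, with peripheral nuclei and no infiltrate around it, counts as leaky. One surrounded or invaded by cells, usually shrunken or distorted, counts as necrotic. Keep doubtful and regenerating fibres apart.

Next, cut the day 6 blocks, because survival is not established for every line. If the outer zone lived, it should contain full-sized, IgG-negative fibres with peripheral nuclei. If it died, expect small, centrally nucleated fibres containing embryonic myosin.

If survival holds, calculate 100 × necrotic fibres / all fibres per mouse. With SD as the standard deviation between mice and d as half the mean, you need roughly 16 × SD² / d² mice per group for 80% power at two-sided 5% significance. Make leakiness a separate endpoint.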